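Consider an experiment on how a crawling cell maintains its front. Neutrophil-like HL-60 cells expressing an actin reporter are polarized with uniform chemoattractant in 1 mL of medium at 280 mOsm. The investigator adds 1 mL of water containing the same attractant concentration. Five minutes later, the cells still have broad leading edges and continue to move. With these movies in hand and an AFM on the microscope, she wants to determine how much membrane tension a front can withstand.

Tension does not climb in proportion to dilution. At 140 mOsm, stimulated HL-60 cells can be expected to remain near their starting tether force of roughly 40 pN. Surviving fronts therefore suggest that the shock is being buffered, by a mechanism that remains unsettled. At 70 mOsm, apparent tension should roughly double and polarity should collapse.

The essential step is to locate an effective dose. Prepare a series spanning this range, adding a water volume of V(C₀/C − 1) to take volume V from osmolarity C₀ to C, with attractant unchanged. Probe each cell before dilution and about five minutes afterward. Touch it with a concanavalin A-coated cantilever at 100 pN for 5–10 seconds, withdraw 10 µm, and hold. Accept only single breakage steps occurring within 15 seconds. The step height F gives T = F²/(8π²B), with B about 2.7 × 10⁻¹⁹ J. Adopt the gentlest dilution that repeatedly raises F.

Evidence for buffering at 140 mOsm is limited, allows small or brief increases, and is inconsistent across laboratories. Each investigator should verify it with this series.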